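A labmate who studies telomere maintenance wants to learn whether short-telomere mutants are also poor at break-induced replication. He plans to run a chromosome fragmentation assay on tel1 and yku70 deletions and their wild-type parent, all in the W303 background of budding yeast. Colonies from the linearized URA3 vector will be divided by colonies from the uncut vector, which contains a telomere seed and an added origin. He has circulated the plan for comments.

Test the circular control against the seed-free plasmid pRS416 in these strains before relying on it. A circle that needs no repair can still fail in a particular genotype. In S288C pif1-m2 cells, a circle with an origin and a telomere seed can give no transformants, although pRS416 transforms them. The seed is the likely reason. That evidence covers one vector and one allele, and whether the failure extends to these telomere mutants or to W303 is not established.

The check matters because a denominator of zero gives no efficiency, while a merely low one inflates efficiency and could hide the very defect he is seeking. He should proceed as follows.

1. Prepare competent cells of the parent and both mutants.
2. Transform separate portions of each with equal amounts of his usual circle or pRS416, a centromeric URA3 plasmid. Using 100 ng of each is suitable.
3. Count Ura+ colonies and calculate, for each strain, usual-circle colonies divided by pRS416 colonies.
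4. Compare each mutant's ratio with the parent's. The two plasmids need not transform equally well, so the comparison between strains is what counts. A much lower ratio in a mutant means that his usual circle is at a disadvantage in that genotype.

If the circle transforms all three strains and the ratios are similar, he can keep it. If either mutant puts it at a disadvantage and transforms well with pRS416, he should normalize the entire comparison to pRS416. That means parallel transformations with equal amounts of linearized vector or pRS416, followed by division of the vector count by the control count for each strain.

Such a switch must include a newly measured parent. Changing controls shifts the calculated efficiencies, and mixing values from different plasmids could create or exaggerate a defect. He should run the two-circle check first, then commit to one control for all three strains.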